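A virologist testing an antiviral coating would naturally take bare steel to be inert. During long wet contact, however, steel can sharply reduce recovery of some viruses. A working coating then scores poorly against it, and only a plastic surface reveals the activity of both. Two samples can agree because both are active.

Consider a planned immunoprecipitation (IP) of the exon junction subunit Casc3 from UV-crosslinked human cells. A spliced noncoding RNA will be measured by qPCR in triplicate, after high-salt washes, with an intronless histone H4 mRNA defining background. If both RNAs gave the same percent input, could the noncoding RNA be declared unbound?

The noncoding RNA corresponds to the coating and H4 to the steel, while nothing corresponds to the plastic. Equal recovery could mean that neither is bound or that both are. The latter is plausible, because Casc3 and eIF4A3 crosslink to intronless RNAs above control, though less than to spliced ones. A real association might therefore be dismissed.

Supply the missing baseline with an equal amount of matched irrelevant antibody on the same lysate. For each amplicon, divide specific percent input by control percent input, treating H4 as a possible weak binder. Laboratories obtain mixed results, and the bias may be negligible here. To find out, repeat after confirmed Casc3 depletion, accepting H4 as negative only if it is near the control IP and does not fall.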